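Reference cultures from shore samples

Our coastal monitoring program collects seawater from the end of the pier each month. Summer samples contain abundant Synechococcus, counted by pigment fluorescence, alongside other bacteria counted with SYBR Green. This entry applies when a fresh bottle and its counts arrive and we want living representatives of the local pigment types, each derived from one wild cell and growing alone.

Isolated Synechococcus cells often need chemical help from other bacteria, but they do not need contact. Liquid dilution loses that help, and pour plates probably let swimmers reach colonies. Experience with the following procedure is limited for coastal water and absent for open-ocean water.

1. Pass the sample through a 0.8 µm filter to remove larger organisms, then recount it.
2. Set 100,000 live Alteromonas per mL in 0.3% seawater agarose containing Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate, to sustain solitary cells.
3. Add a 0.2 µm polyethersulfone membrane immediately before use, to keep the helpers below.
4. Deposit 10 µL drops diluted to about one Synechococcus each, so that colonies arise separately.
5. Dry the drops completely in sterile airflow. This matters most, because moisture lets contaminants swim and multiply.
6. Seal and incubate under light for four to six weeks. Compare colonies with cells deposited, since agreement supports clonality and a large shortfall leaves it doubtful.
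7. Screen picks in marine broth and by SYBR staining. Expect to replate, because heterotrophs greatly outnumber Synechococcus in seawater.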